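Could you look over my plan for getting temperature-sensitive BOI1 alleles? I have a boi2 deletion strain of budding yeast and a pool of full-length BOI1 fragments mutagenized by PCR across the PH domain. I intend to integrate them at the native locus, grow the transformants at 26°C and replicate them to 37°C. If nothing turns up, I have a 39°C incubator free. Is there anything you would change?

Add 35°C plates and let them decide. Full-length boi1 mutants can fail at 35°C yet grow at 37°C, so your screen would discard them, and 39°C may not help. Heat possibly raises the lipid PI(4,5)P2 enough to support a weakened PH domain.

Use a centromeric plasmid too, since integration has failed to yield these alleles. Delete chromosomal BOI1 under cover of a wild-type URA3 plasmid, introduce your library, and remove the cover on 5-FOA at 26°C. Replicate to 26°C, 35°C and 37°C. After two days, keep colonies that grow at 26°C and fail at 35°C, whatever happens at 37°C.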